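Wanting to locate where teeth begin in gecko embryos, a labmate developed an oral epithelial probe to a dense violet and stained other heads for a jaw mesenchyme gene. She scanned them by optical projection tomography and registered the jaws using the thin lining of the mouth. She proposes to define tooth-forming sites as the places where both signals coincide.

Her definition may simply select the darkest epithelium. Dense stain blocks the autofluorescence that locates the lining for registration. Expect its signal to sink into mapped mesenchyme and create overlap, rather than shift into the mouth and leave a space.

I recommend repeating the epithelial probe with peroxidase and fluorescent tyramide, avoiding glutaraldehyde. The benefit is inferred from limbs, so she should gauge residual error with jaw markers known to abut without mixing. Registration will still not reliably distinguish the lining from the cells directly beneath it. She should identify the sites in sections.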